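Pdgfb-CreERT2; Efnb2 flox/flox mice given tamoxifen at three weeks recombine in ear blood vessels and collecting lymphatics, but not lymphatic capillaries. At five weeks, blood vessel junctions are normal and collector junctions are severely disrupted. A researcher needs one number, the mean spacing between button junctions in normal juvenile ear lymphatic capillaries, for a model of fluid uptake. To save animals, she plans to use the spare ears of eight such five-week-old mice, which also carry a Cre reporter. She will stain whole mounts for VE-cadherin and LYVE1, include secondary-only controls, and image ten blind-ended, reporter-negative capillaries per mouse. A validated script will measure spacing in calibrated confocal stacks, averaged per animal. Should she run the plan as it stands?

The measurement itself is well designed. Blind ends and LYVE1 identify capillaries, VE-cadherin shows the buttons, and calibrated stacks with a validated script should give reliable distances. Averaging per animal avoids treating eighty vessels as independent, and eight mice is reasonable for estimating one mean. Buttons are largely established by five weeks, so the age also suits a juvenile value.

The harder question is whether these capillaries are normal. Direct loss of Efnb2 is the obvious concern, and a reporter is an imperfect proxy for deletion at another locus. However, the driver is stated to spare capillaries, and selecting reporter-negative vessels adds a second safeguard. Recombination in blood vessels could alter the fluid load on the tissue, although their normal junctions argue against the most likely route, increased leakage.

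The collectors cannot be set aside in the same way. Every capillary she measures drains into collecting vessels whose junctions are severely disrupted. If those vessels leak or move lymph poorly, the capillaries upstream may experience altered flow, higher pressure, tissue swelling or inflammation. Distension alone could change the distance between buttons. These junctions also remodel, maturing with lymph flow and becoming more continuous during inflammation, and up to two weeks in a growing ear is enough time for that to happen. A genetically intact capillary can therefore have abnormal spacing.

Whether spacing actually shifts in these mice is unknown, but nothing in the plan would reveal it. The reporter indicates recombination, the secondary-only controls test staining background, and all eight animals share the collector defect. She could obtain a tight, convincing mean that carries a systematic error straight into the uptake model.

Comparing the mutants with normal mice would address this, but the normal mice would then supply the required number themselves. Her aim of saving animals can probably still be met, since this kind of breeding commonly produces Cre-negative littermates, and ears can also come from healthy mice culled for other purposes.

I would not run the plan on the mutant ears. She should apply the same staining and analysis to spare ears from five-week-old Cre-negative or wild-type mice of the same background.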